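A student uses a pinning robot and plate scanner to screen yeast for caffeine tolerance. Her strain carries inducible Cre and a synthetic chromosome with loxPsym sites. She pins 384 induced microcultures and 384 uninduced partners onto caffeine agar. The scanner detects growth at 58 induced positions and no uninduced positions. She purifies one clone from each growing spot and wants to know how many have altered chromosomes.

**Do hundreds of empty control positions establish that all 58 clones are rearranged?**

They do not. Replication strengthens the conclusion that growth requires induction, but no control position samples the induced population. There, recombination harms many cells and favors those it misses. Assuming that every clone changed could overcount severalfold. The size of this error is poorly established, so she must check directly.

**How should she obtain the number?**

She should test random clones by PCR across loxPsym sites, giving a positive fraction p. Sequencing some negatives for split reads and coverage changes gives their rearranged fraction q. She then reports 58 × [p + (1 − p)q], with sample counts and uncertainty.

**What would most improve her next array?**

She should require a genetic record of Cre activity during caffeine selection. A URA3/LEU2 cassette between opposed wild-type loxP sites makes cells Leu+ upon inversion. After balancing switching against viability, she pins onto leucine-free agar with caffeine just sufficient to stop the parent. This enriches strongly for rearrangements, but the hits still need genotyping.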